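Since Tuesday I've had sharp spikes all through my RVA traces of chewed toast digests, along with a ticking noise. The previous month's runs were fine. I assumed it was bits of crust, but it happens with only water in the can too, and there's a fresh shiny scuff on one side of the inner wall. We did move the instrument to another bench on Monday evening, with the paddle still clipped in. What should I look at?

The paddle is almost certainly hitting the can, and my best bet is that it or its coupling was knocked during the move. Hold off on samples, since rubbing will distort the readings.

Start with a new paddle and a new can, making sure the paddle clips fully home and nothing is trapped under the can. Run 25 mL of water at 160 rpm, stopping if it ticks. A quiet, flat trace means the old paddle was bent or badly seated, so bin it along with the scuffed can.

If it still ticks, switch off and turn the coupling by hand with a new paddle fitted, watching against a fixed pointer. A wobble suggests a displaced coupling or bent shaft. If it turns true, the tower has probably shifted relative to the block, which would also fit a scuff on just one side. Check that the instrument sits level and firmly on its feet, then check the centring as your manual describes. A bent shaft or persistent misalignment needs a service engineer, so send them a trace and a photo of the scuff rather than trying to straighten anything.

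Once it's quiet, run a check starch or calibration oil against your earlier values and repeat everything since Tuesday. Unclip the paddle before the next move.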